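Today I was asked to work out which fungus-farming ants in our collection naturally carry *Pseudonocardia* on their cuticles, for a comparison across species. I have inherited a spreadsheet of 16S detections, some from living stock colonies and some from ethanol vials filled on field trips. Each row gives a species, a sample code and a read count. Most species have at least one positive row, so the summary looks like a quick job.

Before counting anything, I need two more columns: how long each ant lived in captivity, and which tissue was extracted. I will recover the colony identity and detection method as well.

Stock colonies may have picked up the bacterium here. I know *Acromyrmex* holds its native strains for years, but I cannot extend that to other genera. The field vials help only if the ants were dissected, because a whole-body positive could come from the gut, and 97% clustering will not separate the two forms.

Species supported solely by stocks or whole bodies therefore start as unknown. From the remaining field vials, I will take young and foraging workers from several nests and sequence their propleural plates and guts separately, without culturing, beside blanks and a known carrier.

Consistent field plate positives will earn a "present". Well-replicated negatives will earn an "absent" for that population and site, and I will label conflicting stock cuticles as probably colonized indoors. Patchy carriers go through the comparison under both codings, so I can see whether they change the answer.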